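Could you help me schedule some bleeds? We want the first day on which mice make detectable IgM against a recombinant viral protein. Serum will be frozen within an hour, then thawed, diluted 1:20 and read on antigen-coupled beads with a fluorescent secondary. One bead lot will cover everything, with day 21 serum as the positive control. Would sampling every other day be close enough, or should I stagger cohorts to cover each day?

Drift between bead lots is the usual worry in a time course, but your single lot removes it. I would look instead at asking a sensitive reaction to find a trace of something in a barely diluted biological fluid. Whatever comes along with the target can hinder detection, even while a control behaves well. The enzyme mix USER II, for example, cuts free DNA adapters efficiently yet does poorly in a finished ligation, probably because of some unidentified carryover.

Prompt freezing preserves your serum's complement, which probably settles on bead-bound antibody and obstructs the secondary. Signals can fall two- to tenfold. Day 21 could stay positive while the first responses vanish, so daily sampling would only give you a more precise wrong date.

Not every laboratory sees this, so run a pilot before fixing the calendar. Split early, peak and negative sera, heat half of each at 56°C for 30 minutes before dilution, and read both halves from 1:20 to 1:160. Dilution alone can recover plentiful IgG, but may never reveal scarce IgM. If heating separates weak sera better from negatives, heat the whole series and start at 1:20. Set the cutoff at the mean plus three standard deviations of about 25 identically heated negatives, then concentrate daily bleeds around the onset that the pilot shows.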